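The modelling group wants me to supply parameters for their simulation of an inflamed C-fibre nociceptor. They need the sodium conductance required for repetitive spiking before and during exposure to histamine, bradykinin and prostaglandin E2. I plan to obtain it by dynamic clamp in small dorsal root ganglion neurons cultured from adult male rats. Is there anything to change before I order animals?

I remember that diameter matters for this measurement. With these mediators, neurons over 30 µm lose around half to two-thirds of their conductance requirement, whereas small ones lose a third or less. If I merely needed a conspicuous response, small cells would be a poor pick.

But the simulation is of a C-fibre nociceptor. Numbers from putative A-fibre neurons would describe the wrong cell, however impressive the shift. A modest change in the right population is just what the modellers need.

So I'll take small, transiently firing cells, hold them at −65 mV, and establish rheobase to 50 pA with half-second steps. I'll add NaV1.3-like conductance until two seconds at rheobase elicits more than three spikes, and normalise to capacitance. After applying 10 µM of each mediator, I'll redo the holding current, rheobase and threshold. I'll hand over both values and their difference, including any zeros, with solvent recordings to show drift. The order can go in for the small-cell experiment as planned.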